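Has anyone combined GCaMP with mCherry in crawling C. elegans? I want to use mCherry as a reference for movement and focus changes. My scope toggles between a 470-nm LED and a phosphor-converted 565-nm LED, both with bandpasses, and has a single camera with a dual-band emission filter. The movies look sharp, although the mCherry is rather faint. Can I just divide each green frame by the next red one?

Not yet, because your reference may contain GCaMP. Phosphor-converted 565s have an extra peak at about 425 nm, potentially outside your bandpass's blocking range. That violet excites GCaMP, and your emission filter passes green during every frame, which would distort the ratio.

Put a 450-nm longpass after the 565-nm LED. There is no reliable general figure for the leak, so try a GCaMP-only worm with the longpass inserted and removed. If inserting it darkens the red frames more than its usual transmission loss predicts, keep it there and reshoot your movies.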